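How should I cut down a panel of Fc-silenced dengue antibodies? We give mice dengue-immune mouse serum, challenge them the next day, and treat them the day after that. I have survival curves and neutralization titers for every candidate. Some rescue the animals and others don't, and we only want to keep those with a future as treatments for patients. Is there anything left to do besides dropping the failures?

**Best answer:** Retest them with human serum first. Treatment seems to involve outcompeting the enhancing antibodies, and mice and people make different repertoires, so your failures may protect against human serum. Repeat the experiment with convalescent sera from at least two donors whose only infection was with another serotype, and eliminate on those results.

To anticipate protection across epitopes, measure K562 cell infection with that same serum plus candidate, divided by infection with serum alone. Low ratios are a better guide than neutralization titers. The evidence is thin, so check the ratios against survival.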